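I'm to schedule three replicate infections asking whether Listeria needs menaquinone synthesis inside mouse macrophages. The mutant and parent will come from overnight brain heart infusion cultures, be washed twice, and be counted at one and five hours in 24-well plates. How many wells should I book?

Before counting wells, I notice that the test is short and follows a quite different environment. Physiology lags behind such moves. Yeast reaching ethanol by exhausting glucose barely activate a promoter that is strong in yeast raised on ethanol.

My mutant's past probably works in its favour. However poorly it grows in broth, it may retain enough menaquinone for hours of normal multiplication. Every replicate could then wrongly suggest that synthesis is dispensable.

So I'll pre-grow both strains in defined medium with limiting menaquinone, starting at 25 ng/ml, and with ample menaquinone. Each inoculum gets tested with and without a separately titrated add-back, which should rescue a merely depleted mutant. I'll also add a later count to catch a plateau. Eight conditions at three times, in duplicate, means booking 48 wells per replicate.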